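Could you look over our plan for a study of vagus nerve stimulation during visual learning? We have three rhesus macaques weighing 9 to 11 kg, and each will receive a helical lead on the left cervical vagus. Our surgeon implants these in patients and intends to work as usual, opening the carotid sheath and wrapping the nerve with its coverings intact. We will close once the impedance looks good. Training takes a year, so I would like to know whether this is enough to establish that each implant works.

A quick pass on impedance could approve a cuff that stimulates two nerves, and you would credit their combined effect on learning to the vagus. Your surgeon will expect the sympathetic trunk behind the sheath. In rhesus macaques it usually lies beside the vagus and sometimes shares its covering.

1. Free about 3 cm of vagus bluntly, using vessel loops.
2. Find the sympathetic trunk under magnification and trace it through the entire exposure, since it can merge partway. Suspect fusion if you see only one nerve.
3. Dissect a distinct trunk away. If it is merged, delicately open the shared adventitia or epineurium and part the nerves without injuring fascicles. This departure from clinical habit matters most.
4. Seat both contacts of a helix with a 2 mm inner diameter, then its anchor, keeping the trunk outside every coil.
5. Check electrical contact, expecting about 2.4 ± 1 kΩ at 1 kHz.
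6. With the animal breathing spontaneously under propofol, give 30-second biphasic trains at 30 Hz and 100 µs per phase, resting at least 30 seconds before and after. Slowing takes about 15 seconds to begin.
7. Step up from 0.2 mA, calculating 100 × (rate − baseline) / baseline. Accept a repeatable fall in respiratory rate exceeding 20%, usually near 0.8–1.2 mA.
8. Expect heart rate to drop only a few percent, and do not add current to lower it further. If it rises, look for enclosed sympathetic tissue, reseat, and retest.
9. From about two weeks, check each awake animal with 10-second trains and nasal capnography. Look for lower expired carbon dioxide around 0.5–1 mA, and stop at any discomfort.

The evidence is thin, especially for the heart rate warning, so confirm responses by repetition in each monkey. Even a passing implant may recruit sympathetic fibers traveling within the vagus.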